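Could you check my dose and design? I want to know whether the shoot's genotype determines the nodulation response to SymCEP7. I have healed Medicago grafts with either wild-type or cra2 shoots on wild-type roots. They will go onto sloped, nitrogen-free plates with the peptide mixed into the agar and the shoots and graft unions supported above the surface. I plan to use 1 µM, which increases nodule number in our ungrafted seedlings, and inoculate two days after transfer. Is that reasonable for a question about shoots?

Yes, keep both the concentration and the schedule. The dose needs rethinking when SymCEP7 is placed directly on the shoot. There, 1 µM reduces and delays nodulation, probably because the peptide no longer has to cross the root endodermis. Your peptide is in the agar and only roots touch it, so it enters by the same route as in your ungrafted seedlings.

1. Prepare plates containing 1 µM SymCEP7 and matching plates with an equal volume of water, using one batch of medium and your usual peptide stock.

2. Select well-healed grafts of similar size. Remove any adventitious roots growing from the scion, since these carry the shoot's genotype.

3. Randomly assign each graft type to peptide or water. Aim for about 24 plants in each of the four groups, spread over several plates. Include ungrafted wild-type seedlings on both media to confirm that the stock is active.

4. Leave the roots on the medium for the full 48 hours you planned. Peptide takes about that long to reach the root vasculature.

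5. Inoculate every plant with the same rhizobial suspension, and mix the plate positions in the growth cabinet.

6. Count nodules at an earlier point, such as day 7, and again at day 14, with the treatment labels hidden.

7. Fit a count model with shoot genotype, treatment and their interaction, allowing for plate. Report the peptide effect and its confidence interval for each graft type. The interaction tests whether the response depends on the shoot. Plants with cra2 shoots may form very few nodules, so show the raw counts too.

8. Repeat with an independent set of grafts.

Expect extra nodules under wild-type shoots and no such gain under cra2 shoots. Do not drop to 10 nM as a precaution, because that concentration is ineffective through roots.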